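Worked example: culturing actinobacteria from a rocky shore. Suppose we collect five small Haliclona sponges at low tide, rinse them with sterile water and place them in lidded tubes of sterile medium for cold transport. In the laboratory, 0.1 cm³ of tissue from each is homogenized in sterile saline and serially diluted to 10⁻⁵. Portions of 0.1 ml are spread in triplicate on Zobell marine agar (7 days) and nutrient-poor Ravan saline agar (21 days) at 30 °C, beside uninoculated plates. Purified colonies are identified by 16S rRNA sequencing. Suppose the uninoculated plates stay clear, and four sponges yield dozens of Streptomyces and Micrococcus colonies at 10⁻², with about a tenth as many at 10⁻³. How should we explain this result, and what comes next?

Consider what one of your cells goes through. It sits in a sponge exposed at low tide, gets a brief freshwater rinse, and then spends the journey in cold medium. The rinse may harm delicate marine bacteria at the surface, but Streptomyces spores and thick-walled Micrococcus tolerate it well. Could they multiply in the tube and create the result? Turning a few cells into these counts would take around ten doublings, which is implausible during hours in the cold. They should arrive in about their original numbers and start growing on the agar.

Could they have joined along the way? Your clear plates test the agar, but not the saline or homogenizer. However, contaminated diluent or spreading would give similar counts at every dilution, whereas yours fall tenfold. Contamination before dilution would need to deliver thousands of viable cells to each of four samples while sparing the fifth, which is unlikely with sterile materials.

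The remaining question is what they were doing in the sponge. Sponges filter large volumes of water, and a shore receives soil runoff, so a trapped dormant spore can give the same colony as an active resident. That is quite plausible, especially for Streptomyces. It limits any claim of symbiosis, but does not undermine recovery from the tissue.

The best explanation is that four sponges carried viable, culturable actinobacteria. Taking 10⁻² as the dilution relative to tissue, 30 to 60 colonies from 0.1 ml represents roughly 3 to 6 × 10⁴ colony-forming units per cm³. The fifth may simply be below detection. Go on to purify and preserve the isolates, group duplicates by 16S sequence and morphology, and test their salt requirements and any activities of interest. If you want to establish residence, compare adjacent seawater and sediment and look for vegetative cells in tissue by fluorescence in situ hybridisation.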